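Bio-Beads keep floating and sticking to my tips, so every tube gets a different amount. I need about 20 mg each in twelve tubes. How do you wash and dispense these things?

Weigh them damp instead of pipetting them. Floating usually means they have trapped air or dried out, and methanol will wet them again.

- Put about 1 g in a 50 mL tube and wash two or three times with 10 to 20 mL methanol, for 5 to 10 minutes each.
- Wash at least five times with water, then twice with detergent-free buffer. Degas briefly under vacuum if some still float, and pour off any stubborn ones.
- Just before use, drain a portion on a cell strainer or filter paper until the beads are damp and clump together.
- Transfer them with a small metal spatula into tared tubes, accepting 18 to 22 mg. Blot all twelve portions from the same batch and keep it covered, since water is part of the weight.
- Add 20 to 50 µL of buffer straight away so that they stay wet, and remove it just before adding your sample.

If you do this often, cut a scoop from the end of a PCR tube and check a few level scoops on the balance. That is quicker and usually consistent enough for detergent removal. Spare beads keep for a few weeks in water at 4 °C if you change it weekly.

To recover your sample afterwards, press a gel-loading tip near the bottom of the tube and draw slowly, as the beads are too big to enter it.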